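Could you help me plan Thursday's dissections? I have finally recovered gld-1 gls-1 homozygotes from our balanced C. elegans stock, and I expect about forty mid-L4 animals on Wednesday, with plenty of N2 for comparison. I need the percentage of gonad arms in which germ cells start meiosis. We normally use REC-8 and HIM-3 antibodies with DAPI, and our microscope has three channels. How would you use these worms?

Give the HIM-3 channel to phosphorylated SUN-1. In this double mutant, HIM-3 can be undetectable despite entry, so your normal panel could make full entry look like a total block.

1. Dissect about 24 hours after mid-L4 and stain for phospho-SUN-1, REC-8 and DNA. The antibody must be phospho-specific, because premeiotic cells also contain SUN-1.
2. Process N2 alongside to check the antibodies, and stain a few mutants for GLH-2 to check penetration. Borrow gld-3 nos-3 for a negative control.
3. Call an arm positive if nucleoplasmic REC-8 drops strongly, crescents appear, and nuclei past that point have phospho-SUN-1 at their envelopes. Discount lone stained nuclei, which may be mitotic. Pachytene is not required.
4. Call it negative if REC-8 stays nucleoplasmic throughout, without crescents or meiotic staining. Resolve disagreements with another meiotic marker.
5. Report the positive fraction and the markers used.

The evidence for HIM-3 loss covers one allele combination, so stain a spare batch for it if you want to learn whether yours behaves likewise.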